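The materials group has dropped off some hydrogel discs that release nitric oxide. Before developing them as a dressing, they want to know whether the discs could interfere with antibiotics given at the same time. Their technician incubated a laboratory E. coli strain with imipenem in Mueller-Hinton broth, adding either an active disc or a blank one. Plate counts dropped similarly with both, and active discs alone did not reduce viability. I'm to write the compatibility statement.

I can't sign this off from one rich broth. NO blocks respiratory oxidases, yet E. coli with plentiful nutrients apparently has other ways to hold up its proton motive force, which imipenem killing seems to require. The same disc might protect bacteria on a leaner diet.

First, and most important, I'll prepare exponential cultures in both Mueller-Hinton and minimal salts with 0.4% glucose. They'll stay in those media for treatment, with identical disc size, volume, cell density, shaking and antibiotic concentration.

Second, each medium gets a blank disc, an active disc, and each of those with imipenem. I'll express survival as ending CFU over starting CFU. My protection score is log10(survival with active disc and drug / survival with blank disc and drug). It only means something if imipenem kills well in both media and the active disc kills in neither. Lethal NO levels could act synergistically with the drug instead.

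Third, I need proof that my assay can reveal interference. I'll run the uncoupler CCCP near 50 µM, alone and with imipenem, lowering it if it costs viability.

Fourth, I'll remove cells after about 15 minutes with a disc and add 1 µM DiSC3(5), in buffer with amino acids for the broth culture and glucose for the minimal one. Each needs its own untreated and depolarized standards. More fluorescence means less potential, and the extent matters because slight depolarization may leave killing intact. The dye misses the pH gradient.

Finally, larger shifts and better survival in glucose would mean medium-dependent interference. Rescue by CCCP alone sends me to NO output, its duration and bacterial detoxification. Death despite deep, prolonged depolarization would count against my explanation.

I'm extrapolating from scant evidence with a soluble donor, so I'll track growth and NO release in both media. My statement will specify each medium tested.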